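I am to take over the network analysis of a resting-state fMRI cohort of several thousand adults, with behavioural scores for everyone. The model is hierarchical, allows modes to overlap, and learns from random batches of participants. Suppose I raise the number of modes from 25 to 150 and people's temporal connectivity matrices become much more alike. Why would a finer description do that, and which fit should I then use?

This is known to happen in large cohorts, even with short scans, but I cannot be sure why. Coarse modes merge distinct signals, so adding modes might remove spurious edges. Alternatively, individuals might be shrinking harder toward the group prior. Agreement therefore cannot tell me which fit is more accurate. I need both scales from stochastic PROFUMO, because the classic version can leave only about 40 modes, and I must confirm that the extras survive regardless. Choosing by prediction is sensible though unproven, so I will keep whichever better predicts a spare trait in held-out people.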